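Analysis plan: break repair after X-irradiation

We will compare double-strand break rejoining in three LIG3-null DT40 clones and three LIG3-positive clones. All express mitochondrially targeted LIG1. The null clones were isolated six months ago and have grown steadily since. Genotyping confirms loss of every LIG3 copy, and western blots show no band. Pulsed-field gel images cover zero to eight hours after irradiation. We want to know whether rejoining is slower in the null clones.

Clones will be assigned to groups by genotype and western blot. Blots can mislead in the days after induced LIG3 deletion, when the band outlasts ligation activity and apoptosis soon follows. Such experiments need extract assays to set their timing. Our clones have divided for six months without the gene, so any inherited enzyme has long been diluted away, and the mitochondrial ligase keeps them alive. There is no depletion window to locate, and the standard comparison applies.

1. We will match each sample to its genotype record and confirm that growth and viability were comparable before irradiation. Reports on LIG3 loss vary between laboratories, so the analyst should check these properties in the actual stocks.

2. For every lane, we will subtract background and calculate the fraction of DNA released as lane signal/(lane signal + well signal). The value for the matching unirradiated sample will then be subtracted.

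3. We will convert released fractions to dose equivalents using each clone's dose-response curve, and express the remaining damage relative to time zero.

4. The primary outcome will be the area under the remaining-damage curve over eight hours. Repeat irradiations will be averaged within each clone, making the clone the unit of replication.

5. We will report the difference between genotypes with its 95% confidence interval and plot every clone. Lanes will be excluded only for recorded technical faults, such as broken plugs, by someone unaware of genotype.

6. Slower rejoining across the null clones will be read as evidence that LIG3 contributes in this background. Similar curves, with a sufficiently narrow interval, will indicate that it is dispensable for bulk rejoining under these conditions. LIG4 repairs most such breaks and LIG1 supports alternative end joining, so claims about the alternative pathway will require a separate experiment with canonical joining disabled.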